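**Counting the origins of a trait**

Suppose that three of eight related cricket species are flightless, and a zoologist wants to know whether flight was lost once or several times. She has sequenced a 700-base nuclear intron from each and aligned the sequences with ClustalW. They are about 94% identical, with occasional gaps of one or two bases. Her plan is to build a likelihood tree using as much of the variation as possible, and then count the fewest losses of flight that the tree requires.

This count depends on topology, so infer the tree with gaps treated as missing data. A column-by-column indel model appears to use more evidence, but ClustalW can pack unrelated bases together despite high identity. The false histories that follow can cancel the model's whole advantage or slightly reverse it.

Map flight onto the tree and its bootstrap replicates. Because the expected edge is small and rests on limited simulations, repeat with the indel model and report any changed count as uncertain. If later work needs relative branch lengths, choose afresh, since modeling indels may still estimate those better.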